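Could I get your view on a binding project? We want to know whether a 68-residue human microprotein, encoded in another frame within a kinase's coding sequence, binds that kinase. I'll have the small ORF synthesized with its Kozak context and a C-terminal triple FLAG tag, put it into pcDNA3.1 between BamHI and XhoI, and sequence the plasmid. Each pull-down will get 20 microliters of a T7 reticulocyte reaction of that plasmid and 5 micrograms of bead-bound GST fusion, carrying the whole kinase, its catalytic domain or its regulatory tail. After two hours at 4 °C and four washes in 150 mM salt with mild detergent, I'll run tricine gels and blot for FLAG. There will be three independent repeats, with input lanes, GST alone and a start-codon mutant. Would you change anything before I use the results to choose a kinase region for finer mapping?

The overlapping reading frame would complicate an experiment at the native locus, where changing one product can change the other. Here the small ORF is expressed alone and the kinase is supplied separately. Any stray translation in the kinase frame would be out of frame with FLAG, and your start-codon mutant tests whether the band comes from the intended start.

Size deserves more thought, because reticulocyte pull-downs usually involve larger proteins that run well clear of globin. Your tagged product will be roughly 10 to 11 kDa, so globin could distort the input lanes or add background nearby. I think that risk is modest, since tricine gels suit this range, the washes should remove most globin, and the mutant reaction shows what lysate alone contributes. A short protein may also have too few methionines for good radiolabeling, but FLAG detection avoids that dependence. Poor synthesis or transfer would show up as a missing input band before you could mistake it for failure to bind.

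A small, possibly disordered protein could stick to beads or GST, which your GST control will reveal. An isolated kinase fragment could also misfold, so a negative fragment is weaker evidence than a positive one. Having the whole kinase beside both pieces keeps this interpretable. Binding to the whole protein and one piece gives you a region to pursue, whereas binding only to the whole protein suggests a shared surface or a poorly folded fragment. Lysate proteins might bridge the interaction, which limits a claim of direct contact but still lets you locate the region responsible.

I would go ahead without changes. Take forward the region that, along with the whole kinase, recovers the microprotein clearly above GST alone in all three repeats.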